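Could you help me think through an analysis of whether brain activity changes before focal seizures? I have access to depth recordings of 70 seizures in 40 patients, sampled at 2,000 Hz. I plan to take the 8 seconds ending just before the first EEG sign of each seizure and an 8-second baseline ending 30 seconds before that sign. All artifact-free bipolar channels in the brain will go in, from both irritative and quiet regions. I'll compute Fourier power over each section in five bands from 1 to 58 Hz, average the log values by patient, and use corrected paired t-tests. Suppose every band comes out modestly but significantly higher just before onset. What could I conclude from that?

Your comparison is well matched, with the same contacts recorded only seconds apart, so electrode properties, medication and time of day essentially cancel. A change in vigilance could still occur, but it would have to recur in the same direction across many patients within about half a minute. Arousal also tends to trade slow power for fast power, so it is a poor explanation for a rise in every band.

The boundary deserves more thought. If an onset is marked late, some seizure activity enters the final window. However, a fraction of a second of focal discharge on a few contacts would be heavily diluted by eight seconds of data and by averaging log power over all channels. It would take substantial, repeated mistiming to explain the result. Repeating the analysis without the last second or two would test that, provided any filtering does not smear the seizure backwards.

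The average also hides where the change occurs. A large increase in irritative regions, perhaps from more frequent spikes, could produce a modest overall rise. That would still be a real change before onset, but calling it widespread would require showing it separately in the quiet channels.

You could conclude that, on average across these patients and sampled regions, power from 1 to 58 Hz is modestly higher in the eight seconds before visible onset than about half a minute earlier. Brain activity therefore changes before the first recognizable EEG sign. This would not show that the change causes seizures, distinguish a preparatory state from subtle or unsampled seizure activity, or establish that individual seizures can be predicted.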